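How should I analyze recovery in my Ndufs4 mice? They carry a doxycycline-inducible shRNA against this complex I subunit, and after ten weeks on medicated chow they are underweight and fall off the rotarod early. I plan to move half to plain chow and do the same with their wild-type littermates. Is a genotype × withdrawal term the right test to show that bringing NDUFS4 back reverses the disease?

**Best answer:** That term cannot isolate the protein's effect. Doxycycline inhibits mitochondrial translation, which deficient mice may tolerate worse than littermates, so drug relief alone could produce your interaction.

Keep feeding the medicated chow. Randomize affected mice to empty AAV or AAV carrying shRNA-resistant Ndufs4, at a dose piloted to give near-normal expression. An advantage over empty vector supports rescue by NDUFS4. Include plain chow as a comparison arm.

Evidence for this drug sensitivity is thin and varies between labs, so check whether your withdrawn mice improve before their protein returns.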